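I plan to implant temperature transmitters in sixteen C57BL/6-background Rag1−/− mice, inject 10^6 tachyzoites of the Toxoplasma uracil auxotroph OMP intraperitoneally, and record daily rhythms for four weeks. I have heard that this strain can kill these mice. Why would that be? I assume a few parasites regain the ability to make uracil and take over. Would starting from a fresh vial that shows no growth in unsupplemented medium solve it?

A fresh vial will not save them. That dose kills these mice in two to three weeks without any reversion. Free parasites in the peritoneum rise about tenfold by day 12 and still need uracil when you reculture them.

They probably live on uracil from a host that cannot clear them, although this is unproven. It fits with how little OMP needs to start dividing in fibroblasts, about 1 µM. Unsupplemented medium tests for revertants and wild-type contamination, so keep using it for that purpose.

Let the mice recover from surgery, collect baseline rhythms, and finish recording by about day 12 after injection. Examine them daily against agreed humane endpoints, and interpret the traces as the response to a growing infection.

A four-week recording would need another strain or dose, first tried in about four knockouts and four wild-type controls watched beyond day 21 with the same endpoints. For the sixteen mice and the dose you describe, set the recording to end on day 12.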